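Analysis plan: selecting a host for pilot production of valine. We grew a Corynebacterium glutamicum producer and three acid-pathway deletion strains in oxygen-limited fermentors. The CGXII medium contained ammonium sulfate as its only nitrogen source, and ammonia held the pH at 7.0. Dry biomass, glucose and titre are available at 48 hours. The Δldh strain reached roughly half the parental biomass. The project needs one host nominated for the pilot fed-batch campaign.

Nomination will wait for a medium check, because omitting urea can depress Δldh growth and hide the best producer. We will shortlist by 48-hour titre divided by dry biomass, also checking absolute titre. Parent and Δldh will then be run in replicate with and without 5 g/L filter-sterilised urea, at identical agitation, aeration and volume. Evidence for this rescue is narrow, so we will verify that growth approaches the parent's. Finalists will face the parent in fed-batch using the same corrected medium, with titre, yield and volumetric productivity deciding the nomination.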